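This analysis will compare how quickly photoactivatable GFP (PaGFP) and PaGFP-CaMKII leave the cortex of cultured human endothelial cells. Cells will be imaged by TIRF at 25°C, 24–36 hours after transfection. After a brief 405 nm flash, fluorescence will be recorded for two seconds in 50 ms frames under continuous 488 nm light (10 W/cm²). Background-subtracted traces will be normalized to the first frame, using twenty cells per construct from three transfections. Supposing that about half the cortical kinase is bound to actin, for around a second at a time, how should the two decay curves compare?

PaGFP should fall to its baseline within the first few frames, whereas PaGFP-CaMKII should show a quick drop followed by a tail lasting about a second. Free protein diffuses rapidly out of the thin TIRF layer, while bound kinase must first release from actin. The tail may exceed half the normalized signal, because some free protein escapes during the first frame. Photobleaching could also cause decay, but at 10 W/cm² it should take roughly tens of seconds, costing around a tenth of the signal or less over this recording. Both constructs also share the tag and illumination. The slower kinase decay will therefore be read as cortical retention.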